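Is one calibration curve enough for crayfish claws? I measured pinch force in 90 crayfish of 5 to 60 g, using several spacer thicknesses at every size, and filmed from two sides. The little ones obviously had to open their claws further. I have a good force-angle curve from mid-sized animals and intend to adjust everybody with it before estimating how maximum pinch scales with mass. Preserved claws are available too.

It is enough only if the strongest angle stays the same as crayfish grow, so test that first. If small claws peak at wider openings, your juveniles may already be near their maximum while the adults fall short. The mid-sized curve could then boost the wrong animals and flatten a slope that ought to steepen.

1. Convert the readings to tip force. Divide by the cosine of the misalignment between pinch and sensor, then multiply by contact out-lever over tip out-lever.
2. Dissect claws across the size range, and model how fibre length, pennation and leverage change force as the finger rotates. Use muscle parameters from a close relative.
3. Fit the angle of optimal fibre length within each size class, aiming for eight or more animals apiece. Regress it on mass, and pool only if the data support that.
4. Scale each curve to a maximum of one, divide each force by its curve's value at the filmed angle, and refit.

The evidence for such shifts comes from one ant species, so assume no direction in crayfish. Check that residuals no longer track angle and that any trend survives dropping sparse classes.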